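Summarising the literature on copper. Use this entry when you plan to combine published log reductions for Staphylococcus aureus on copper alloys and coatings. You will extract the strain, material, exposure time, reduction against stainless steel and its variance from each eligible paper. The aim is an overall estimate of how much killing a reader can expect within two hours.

Pool results only within one recovery method.

1. Record how each paper collected survivors. For some strains on copper, pressed Petrifilm counts typically run hundreds of times above swab counts, shifting apparent kill by logs.
2. Separate the methods even when steel controls match, since agreement on steel does not extend to copper.
3. Apply no conversion factor, because the gap varies enormously.
4. Enter zeros as below detection, since they only bound the reduction.
5. Publish one labelled estimate per method, and leave papers with unstated methods out of the pooling.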